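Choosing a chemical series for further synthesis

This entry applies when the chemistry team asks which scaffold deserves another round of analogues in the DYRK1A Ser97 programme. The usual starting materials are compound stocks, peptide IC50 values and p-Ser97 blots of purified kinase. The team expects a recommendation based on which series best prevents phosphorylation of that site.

Base the choice on Ser97 dose-response curves from DYRK1A Y319E or Y319D expressed at 6 °C.

1. Mutate Tyr319 to mimic the apparent prerequisite, activation-loop phosphorylation, because cold-expressed wild type gains no p-Ser97. Preserve Tyr321, whose acidic mutants aggregate.
2. Induce E. coli carrying a cold-shock construct with 1 mM IPTG for 24 hours at 6 °C, then purify cold. This postpones the folding-linked reaction, which stripped mature kinase cannot repeat.
3. Verify that ATP raises p-Ser97, then rank scaffolds by inhibition of that rise.
4. Confirm the winner during wild-type translation, because the mutant is an imperfect model.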